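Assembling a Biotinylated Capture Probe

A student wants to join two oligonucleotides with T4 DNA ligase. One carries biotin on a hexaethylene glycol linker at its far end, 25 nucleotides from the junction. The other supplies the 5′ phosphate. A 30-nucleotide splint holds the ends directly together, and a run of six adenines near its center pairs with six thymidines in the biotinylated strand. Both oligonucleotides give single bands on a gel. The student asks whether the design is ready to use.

This design is ready for an ordinary ligation. Splint adenines cause trouble when they lie unpaired opposite a flexible tether that must stretch across them to deliver a nucleotide to the junction. A long stack can then exceed the tether's reach, and two thymidines are the better choice opposite hexaethylene glycol.

Here the linker only carries the biotin, far from the joining site, and all six adenines have partners. The ligase therefore sees a normal nick in a continuous duplex. There is no span to calculate, and replacing the adenines with thymidines would merely create mismatches.

Mix the two strands and the splint in roughly equal amounts, warm them, and cool them slowly to anneal. Add ligase in its standard buffer, with the usual ATP concentration, and incubate as the supplier directs. Nicked duplexes seal much faster than tethered junctions, so a prolonged incubation should be unnecessary. Confirm the full-length product on a denaturing gel beside a sample without ligase. If the yield is poor, check phosphorylation, annealing and the age of the buffer.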